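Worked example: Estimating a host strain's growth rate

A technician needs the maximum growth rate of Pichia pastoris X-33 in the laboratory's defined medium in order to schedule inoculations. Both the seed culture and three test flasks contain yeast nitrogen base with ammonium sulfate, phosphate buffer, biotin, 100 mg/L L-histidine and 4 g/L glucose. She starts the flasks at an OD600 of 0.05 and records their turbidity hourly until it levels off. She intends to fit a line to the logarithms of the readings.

Curves like these arise because cells with ample nutrients multiply in proportion to their number, so ln(OD) rises linearly until something runs short. The slope reflects whichever process limits growth.

For X-33 in medium lacking histidine, that process can be histidine synthesis. The strain is marketed as wild type, yet its His4 enzyme is weakened by a C557G substitution. Here, however, both seed and test cultures contain histidine. The glucose will yield about 2 g/L of dry cells, which require roughly 20–30 mg/L, and the medium provides more than three times that amount.

The technician can therefore proceed with the ordinary fit. She corrects the readings for blank and dilution, selects the exponential interval, and fits ln(OD) = a + µt for each flask. She averages the slopes and estimates the time to reach a target within that interval as ln(target OD/starting OD)/µ, plus any lag.

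The result describes X-33 in this medium, as she requires. A wild-type value would call for Y-11430 (CBS7435), since X-33 has over 70 further mutations from GS115.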